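How can a signal turn up where its source never went? In PET cell tracking, dying cells shed a radioactive metal that accumulates in bone, imitating migration. Researchers reduce this by giving a metal-binding drug beforehand and throughout the scans.

In roots, a fluorescent reporter can slip from the cells that make it into their neighbours. Those neighbours glow faintly and appear to have the same gene switched on. Both labels remain detectable after leaving home.

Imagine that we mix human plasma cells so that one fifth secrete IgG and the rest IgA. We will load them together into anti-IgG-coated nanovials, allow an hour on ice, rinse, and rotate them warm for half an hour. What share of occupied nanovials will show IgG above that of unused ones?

Again we are locating a source by something that can leave it. IgG is our escaped metal, the capture coating is our bone, and the IgA cells are the root's innocent neighbours. Cold does not entirely stop release, so expect more than a fifth, and an exaggerated count of secretors.

Borrow the PET remedy and get there first. Put unconjugated anti-IgG into the cell suspension at about 25 µg/mL before any nanovials are present. Our scavenger cannot stay, though, because it would also catch the antibody that we want to measure. Rinse it away cold, then warm in fresh medium. Stop at about 30 minutes, before filling nanovials hide the differences between moderate and strong secretors.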